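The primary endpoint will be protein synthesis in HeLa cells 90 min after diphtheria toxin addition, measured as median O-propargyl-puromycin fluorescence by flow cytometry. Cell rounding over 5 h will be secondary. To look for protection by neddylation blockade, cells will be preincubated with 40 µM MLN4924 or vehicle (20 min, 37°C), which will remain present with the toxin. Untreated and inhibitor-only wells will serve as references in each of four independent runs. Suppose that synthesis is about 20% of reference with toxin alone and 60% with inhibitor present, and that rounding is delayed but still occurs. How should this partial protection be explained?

The 20 min preincubation is short, which raises the possibility that protection is partial because cullins are still neddylated when toxin arrives. However, MLN4924 enters cells quickly, 40 µM far exceeds the roughly micromolar or lower concentrations needed to block NEDD8 activation, and the COP9 signalosome strips existing NEDD8 from cullins within minutes. The drug also remains present while the toxin binds, enters endosomes and reaches the cytosol. Incomplete blockade is therefore an unlikely explanation, and the inhibitor-only wells account for any direct effect on translation.

A rise from 20% to 60%, if consistent across the four runs, will be read as real protection, preventing about half of the loss of synthesis at 90 min. Because the toxin acts catalytically, even reduced amounts in the cytosol will eventually inactivate most elongation factor 2, which fits delayed but continuing rounding. We will conclude that MLN4924 slows intoxication, consistent with neddylation supporting efficient toxin entry or action without being essential for it. These endpoints will not identify which step is slowed.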